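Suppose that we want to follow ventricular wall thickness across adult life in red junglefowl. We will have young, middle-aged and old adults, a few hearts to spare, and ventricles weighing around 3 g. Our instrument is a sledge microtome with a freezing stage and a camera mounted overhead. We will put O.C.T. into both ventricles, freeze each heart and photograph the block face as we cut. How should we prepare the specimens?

Your most important decision is how much goes into the syringe. Many of you would choose one stroke volume, since the living ventricle ejects that at every beat. Do so, and you should expect the right wall to rupture at freezing, whichever microtome is waiting for it. We know this from practical experience at the bench. Use half, which in these birds gives distinct chambers and two measurable walls.

Begin with a rinse in 0.9% sodium chloride. Then arrest the heart in diastole, using a cold pH 7.4 solution of 40 mM NaCl, 100 mM KCl, 2 mM CaCl₂, 1.8 mM K₂HPO₄ and 10.1 mM Na₂HPO₄. Within six hours of death, take away the fat, atria and outflow tract, blot what remains, and weigh it to a hundredth of a gram.

Call that mass M. The predicted stroke volume is 0.175 × M^1.05 millilitres. For three grams, that comes to about 0.55 mL, so each ventricle receives about 0.28 mL. Line up the long axis to avoid slanting cuts, and freeze.

Now cut across the heart, taking a calibrated photograph on the holder every 500 micrometres. As you approach the apex, the right atrioventricular valve disappears. You want the last two consecutive faces that show it. On each, average ten readings spread along each free wall. To allow for heart size, divide by 2 × √(A/π), where A is the section's total area.

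Rehearse on the spares, examining the right wall both before it freezes and after you cut. If it is already torn beforehand, inject less and review your dissection. If it tears only later, your first move is less medium. If the chambers collapse, look for leaks before increasing the fill. When the walls are whole and the cavities clear, hold that fraction constant across all three ages.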